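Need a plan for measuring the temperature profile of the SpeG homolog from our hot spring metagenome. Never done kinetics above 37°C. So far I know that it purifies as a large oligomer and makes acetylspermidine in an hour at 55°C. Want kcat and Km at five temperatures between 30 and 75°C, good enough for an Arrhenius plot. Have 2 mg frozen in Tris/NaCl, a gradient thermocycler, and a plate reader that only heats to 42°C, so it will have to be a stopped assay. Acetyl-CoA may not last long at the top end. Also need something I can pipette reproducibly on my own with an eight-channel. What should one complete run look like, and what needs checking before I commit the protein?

I'd run one temperature at a time (30, 41, 52, 64 and 75°C), quench in guanidine, and measure CoA with DTNB.

Check these first:

1. Incubate acetyl-CoA with spermidine at 75°C for five minutes. Shorten reactions if background is substantial.
2. SpeG binds polyamine allosterically, and diluting it in plain buffer can greatly lower kcat and raise Km. Your homolog may differ, so compare the run below with one started by polyamine-free enzyme. Lengthen preincubation until rates plateau.
3. Preheat enzyme with spermidine for five minutes at each temperature, then assay at 52°C to detect inactivation.
4. Find enzyme concentrations giving proportional rates and under 10% conversion, starting near 2.5 nM monomer. Your 2 mg is ample.
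5. Confirm that quenched signals stay constant and that doubling acetyl-CoA leaves rates unchanged at both extremes.

For each run:

1. Prepare 50 mM HEPES with your usual NaCl, pH 7.5 at reaction temperature, since Tris drifts badly.
2. Dilute enzyme to 100 µg/mL with 4 mM spermidine, then to a 40× stock with 0.4 mM. Count the 10 µM final carryover.
3. Fill three PCR strips with 90 µL enzyme plus spermidine per tube, giving eight spermidine concentrations (0.2 to 10 times a pilot Km). Add a fourth for enzyme-free blanks.
4. Preincubate, preheat for two minutes, and start with 10 µL of 10 mM acetyl-CoA by multichannel, which also spares it the preheating.
5. At 1, 2 and 3 minutes, transfer 25 µL into 100 µL buffered 6 M guanidine hydrochloride containing 0.5 mM DTNB.
6. Read at 412 nm against matched CoA standards.

Fit the slopes for kcat and Km (Hill and K0.5 if sigmoidal), then plot ln(kcat) against 1/T in kelvin, excluding temperatures that cause inactivation.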